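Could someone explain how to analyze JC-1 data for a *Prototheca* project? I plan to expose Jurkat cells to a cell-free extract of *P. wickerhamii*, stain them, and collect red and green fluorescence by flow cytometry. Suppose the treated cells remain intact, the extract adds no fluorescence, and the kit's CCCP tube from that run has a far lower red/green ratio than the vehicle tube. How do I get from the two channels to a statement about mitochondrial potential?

Use the standard red/green analysis, with a lower ratio meaning depolarization and a higher one meaning hyperpolarization. Gate on intact single cells, compensate for green spillover into the red channel, and calculate the ratio for each cell. Take the median for each sample, divide it by the vehicle median from that run, and compare these values across independent experiments.

The time to worry about direction is when the stained cells are *Prototheca* itself, or a similar walled microbe that has not been tested. In *P. wickerhamii*, CCCP can raise the JC-1 ratio even though it should dissipate the potential. The cause is unknown, and when it happens the assay cannot tell you which way the potential moved.

Your dye is going into Jurkat cells, however, and the alga only supplies the extract. Your CCCP tube shows the proper fall in those same cells and that same run, and you have excluded broken cells and fluorescence from the treatment. Keep the usual control tubes, and if the extract reproducibly lowers the ratio, report depolarization.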